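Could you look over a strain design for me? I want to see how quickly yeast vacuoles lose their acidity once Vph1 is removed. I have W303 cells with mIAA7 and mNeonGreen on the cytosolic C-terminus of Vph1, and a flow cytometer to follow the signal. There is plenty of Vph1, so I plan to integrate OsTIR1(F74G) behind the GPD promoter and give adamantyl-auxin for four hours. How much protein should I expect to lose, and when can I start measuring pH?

Most people would first reach for GPD (TDH3), reasoning that plentiful target needs plentiful receptor. Use ADH1 instead. It already supplies enough receptor, whereas GPD can both remove more Vph1 before treatment and leave more behind afterwards.

With ADH1, expect to lose about 90% in 30 minutes and over 95% in 60. Plan your pH readings within that first hour, because waiting four hours invites secondary effects.

Add 0.5 µM adamantyl-auxin to growing cells and sample at 0, 15, 30, 60, 90 and 120 minutes. Include untagged cells for background, B, and tagged cells without receptor, N. For signal F(t), basal loss is 1 − (F(0) − B)/(N − B), and the fraction remaining is (F(t) − B)/(F(0) − B).

If the curve levels off above 10%, compare ADH1 with the weaker RNR1 promoter before adding receptor. Keep whichever leaves less Vph1 at your assay time with acceptable basal loss. The GPD penalty is documented for few proteins, so run that strain alongside if you want to know its size.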